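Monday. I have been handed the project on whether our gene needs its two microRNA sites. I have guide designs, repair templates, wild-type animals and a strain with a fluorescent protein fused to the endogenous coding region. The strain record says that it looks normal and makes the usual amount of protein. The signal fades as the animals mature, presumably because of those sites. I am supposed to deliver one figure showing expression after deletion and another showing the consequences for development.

Could both figures come from the fluorescent strain? Its record tells me that the fusion is present and works well enough for ordinary development. It might still be less active per molecule. If so, I could see a severalfold increase in healthy animals and wrongly conclude that repression doesn't matter.

So the essential decision is to make every edit twice, in tagged and untagged animals. I will inject each strain, since the tag lies too close to the sites to cross away, and keep both parents as controls.

I will delete each site precisely, then both, in case they are redundant. Removing the entire UTR could also remove positive elements.

The expression figure comes from the tagged lines. Fold derepression is (mutant fluorescence − background) / (tagged parent fluorescence − background), matched for stage and cell type. RT-qPCR will tell me whether the edit shifts mRNA similarly in both backgrounds.

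The development figure rests on the untagged lines. I will pilot several temperatures, fix the conditions, and score both backgrounds on one graded scale. Similar derepression with weaker defects in tagged animals would point to interference. I will also measure a direct target in both parents. If a target that our protein represses is higher in the tagged parent, that suggests reduced activity.

Before calling either site dispensable, I will combine its deletion with loss of a parallel repressor and compare against that mutant alone. The combination could be lethal, so I will maintain it with a rescuing array and score progeny that lose it.

I must not use a severe combination to clear the tag, because a huge excess can push even a weakened protein past the threshold. The evidence for masking comes from one protein with one tag, so ours may be fine, and I cannot assume that a smaller or relocated tag would help. If a moderate allele behaves alike in both backgrounds, I can use the tagged strain for later phenotyping.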